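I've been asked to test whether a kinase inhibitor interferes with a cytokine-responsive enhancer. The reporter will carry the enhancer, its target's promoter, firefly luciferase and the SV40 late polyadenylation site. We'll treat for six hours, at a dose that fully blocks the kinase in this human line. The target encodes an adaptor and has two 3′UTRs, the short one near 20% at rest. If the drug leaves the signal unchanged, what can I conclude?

The obvious worry is underdosing, but this dose shuts the kinase down in these cells. I'm less comfortable that the reporter finishes its product by a more efficient route than the gene does. When a borrowed part makes a stage succeed unaided, removing help from that stage costs nothing, so the assay can't tell whether help was ever there.

SV40 processes almost every transcript, while a 20% short isoform suggests that the real proximal site is weak. If the kinase lets the enhancer assist that site, the drug could abolish the assistance without dimming my wells. I would wrongly declare the enhancer independent of the kinase.

An enhancer can increase mature mRNA by improving cleavage with no increase in transcription. That rests on few examples, but it limits my conclusion to no detected transcriptional effect, with processing untested.

I'll use four constructs on the native promoter: with and without enhancer, ending in either SV40 or about 100 bp around the proximal site. I'll transfect equimolar amounts and run stimulated cells with drug and vehicle. If the drug removes an enhancer gain only at the proximal site, I'll check by qPCR that read-through rises there. From the same treatments, I'll measure the endogenous gene's total mRNA and its ratio of long isoform to total.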